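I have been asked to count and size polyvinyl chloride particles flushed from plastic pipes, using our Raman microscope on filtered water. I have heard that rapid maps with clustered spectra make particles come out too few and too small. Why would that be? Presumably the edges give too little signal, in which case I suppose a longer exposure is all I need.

The natural first move is to lengthen the exposure and trust the new map. That might help, but I would be treating a plausible cause as settled. Fast maps do lose particles and area with polylactide. Weak edge signal is my best guess too, yet a coarse grid could also do it. Nor can I assume the same loss for pipe debris, when the outcome varies even between labs.

I need a reference that is independent of the map. I'll keep the filter flat and sparse, photograph it in darkfield with more than 50 pixels on my smallest target, and take counts and estimated sizes from the image. Each particle gets one spectrum of about 20 seconds near its centre, matched against a library. Those without a match go down as unidentified.

Then I'll overlay our usual map on a few of those fields and compare confirmed counts and outlines, repeating this for any longer exposure I try. I'll map the pipe samples only with settings that agree well enough, and otherwise target the particles optically.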